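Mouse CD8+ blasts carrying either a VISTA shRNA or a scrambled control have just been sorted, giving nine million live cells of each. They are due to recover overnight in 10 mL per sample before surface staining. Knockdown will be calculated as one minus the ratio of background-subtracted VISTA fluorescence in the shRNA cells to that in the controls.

The ratio measures silencing only while controls retain VISTA. Retention requires a seeding concentration, N/V, of at least about 3 × 10⁶/mL; below that, surface protein is lost within 24 hours regardless of hairpin. Here N/V is 0.9 × 10⁶/mL, so both signals would approach background and their ratio would become meaningless.

Rearranging gives V ≤ N/(3 × 10⁶). Each sample should therefore recover in at most 3 mL, divided across a 96-well plate. The constant is provisional, so verify it by staining controls before and after recovery.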